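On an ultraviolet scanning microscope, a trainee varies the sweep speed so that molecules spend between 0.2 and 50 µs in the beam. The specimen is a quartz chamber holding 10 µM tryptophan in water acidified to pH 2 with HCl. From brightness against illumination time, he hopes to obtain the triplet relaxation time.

**Why would a direct fit mislead him?**

Tryptophan in unbuffered acid grows brighter over about 0.5–10 µs of illumination, apparently through light-driven protonation changes. This hides the dimming caused by triplets.

**What is the remedy?**

He should remake the specimen with 40 mM HEPES, titrated to pH 2. Even so far from its buffering range, HEPES makes the brightening negligible, evidently by accelerating proton exchange.

**Which control confirms it?**

At his highest power, he should increase HEPES from 0 to 40 mM and see the curve reach a stable shape.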